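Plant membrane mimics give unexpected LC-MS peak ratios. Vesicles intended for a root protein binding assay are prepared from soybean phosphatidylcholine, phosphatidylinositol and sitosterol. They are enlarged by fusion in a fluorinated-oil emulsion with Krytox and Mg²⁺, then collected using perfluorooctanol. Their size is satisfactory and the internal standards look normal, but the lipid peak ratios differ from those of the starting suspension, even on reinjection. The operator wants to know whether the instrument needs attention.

Each standardized peak tracks how much of that lipid reached the vial, so unequal losses during preparation change the ratios even on a healthy instrument. Droplet fusion and release can cause such losses. In DOPC/DOPG membranes, DOPC carries through only about a third as well, which can more than double the DOPG share. Remaking the same recipe would reproduce the problem.

To correct it:

1. Divide every lipid's standardized product signal by its signal in the starting suspension.
2. Express these recoveries relative to one component, such as phosphatidylinositol.
3. Divide each wanted mole fraction by its relative recovery, then scale the results to sum to one. Use these as the new inputs.
4. Prepare that mixture and a neighbor on each side under unchanged emulsification conditions. Check yield and reanalyze all three.

Do not borrow the one-third value for plant lipids or guess from charge, since anionic rhodamine-PE is also poorly retained. The adjustment remains untested, so accept batches on their measured composition. Switch to extrusion if size is negotiable.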